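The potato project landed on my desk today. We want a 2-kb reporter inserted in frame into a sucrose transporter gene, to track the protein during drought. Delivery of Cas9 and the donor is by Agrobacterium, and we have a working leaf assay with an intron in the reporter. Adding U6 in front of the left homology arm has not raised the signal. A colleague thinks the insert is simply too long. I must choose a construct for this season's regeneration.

The length argument assumes that polymerase III has to reach the far end. But I have no use for the RNA itself. I want the donor strands opened, and a partial transcript might do that. Although that explanation is unproven, U6 can help with inserts of this size.

What we have never varied is placement. A promoter that is useless at the left end can give a severalfold improvement at the right, so changing promoter class would be premature. Removing it could cost us the season, since basic donors may yield no stable events.

My panel will be no promoter, left-end U6 reading forward, and right-end U6 reading backward. The promoters sit outside the arms but inside the guide sites that release the donor. Using one nuclease and guide set, I will measure leaves two days after infiltration and calculate each donor's ratio to the promoterless one over at least three independent runs.

I cannot assume potato favors the same end as another plant. I will take the highest ratio forward, and default to right-end reverse only if screening proves impossible.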